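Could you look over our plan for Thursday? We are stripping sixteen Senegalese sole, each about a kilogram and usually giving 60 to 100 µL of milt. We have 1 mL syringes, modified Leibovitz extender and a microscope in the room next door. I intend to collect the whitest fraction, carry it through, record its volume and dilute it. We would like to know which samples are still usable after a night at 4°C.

Put 240 µL of extender in each syringe before you pick up the fish, and collect straight into it. Even white sole milt is likely to contain urine, which apparently sets the sperm off early by altering osmolality and pH. Carrying and measuring it undiluted would cost both motility and storage life, while choosing by colour wastes good sperm.

Keep the extender at the very tip. Massage the testes gently, press along the ducts, and take in every drop as it appears, including the first and those with urine, mixing gently.

Measure next door by subtracting 240 µL from the total. If you have 320 µL, you collected 80 µL and need another 80 µL of extender to reach four parts to one. Keep tubes over ice until they are refrigerated.

On both days, activate 1 µL in about 20 µL of seawater and score at 30 seconds, in triplicate. Reject samples that barely move. Expect some to stop entirely overnight, so report the proportion still motile alongside their motility.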